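Joint 16S reconstruction can blur individual species

When profiling bacteria from several 16S regions, it is unsafe to assume that adding a region can only shrink each species' candidate list. In a mock community reconstructed from two regions, joint analysis lowers average ambiguity and matches or beats each species' worse region. Yet a substantial minority of species, roughly 40%, are less well resolved jointly than by their better region alone. Reporting only the joint result hides these losses.

When a particular taxon matters, reconstruct each region separately as well as jointly, using the same reads, reference collection and filtering settings. For two regions, this costs two extra computational runs and no new sequencing. In each run, merge the reconstructed groups by species, discard species totaling under 0.1%, and renormalize. Then calculate the target's ambiguity as exp(Shannon entropy) over its candidate sequences, including all its groups. This effective number of candidates reflects how many there are and how evenly they are weighted, not whether they are correct.

Joint reconstruction fits read counts rather than intersecting candidate lists. One possible explanation for the losses is that PCR bias and sequencing errors lead the model to recruit similar references, or ones amplified in only one region, to account for uneven counts between regions. Comparing runs reveals the losses whatever their cause.

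Keep the joint list if its ambiguity matches or beats that of the best single region. If it loses, keep both lists until independent evidence, such as Sanger sequencing, settles the identity.

These losses occur with SMURF and Greengenes over V1-V3 and V6-V9, at unequal depths, in the even Human Microbiome Project mock community. Combining regions remains valuable: six regions sharply reduce ambiguity relative to one fixed region in a mock community and in fly larval guts. Whether joint analysis matches every taxon's best region is untested with three or more regions, natural communities, denoised reads or other software. In those settings, expect an average gain without assuming that every species shares it.

By default, use the joint reconstruction for the overall community profile, and report single-region ambiguity alongside joint ambiguity for every taxon on which your conclusions depend.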